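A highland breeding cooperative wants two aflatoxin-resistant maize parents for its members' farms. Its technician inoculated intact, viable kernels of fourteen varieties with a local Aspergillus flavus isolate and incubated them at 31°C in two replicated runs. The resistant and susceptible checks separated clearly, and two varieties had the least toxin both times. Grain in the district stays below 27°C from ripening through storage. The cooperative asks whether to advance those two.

**1. How do these toxin differences arise?**

Living kernels differ in how well they restrain the fungus's toxin production at the incubation temperature.

**2. When can the resulting ranking mislead?**

It can mislead when grain gets hotter than the assay. Resistance seen at 31°C can vanish at 35°C while the fungus keeps making toxin, so parents for hot regions need a second, hotter screen.

**3. What should this cooperative do?**

Its grain stays below 27°C, so that heat never arrives. It should advance both varieties to the usual field trials.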